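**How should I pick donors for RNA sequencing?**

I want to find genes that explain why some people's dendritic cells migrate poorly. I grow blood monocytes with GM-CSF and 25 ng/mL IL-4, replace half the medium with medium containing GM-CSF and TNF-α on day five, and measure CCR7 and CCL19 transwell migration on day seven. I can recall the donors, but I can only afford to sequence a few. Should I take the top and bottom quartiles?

**Best answer:** Those quartiles could confuse sensitivity to leftover IL-4 with poor migratory ability. IL-4 suppresses TNF-α-induced CCR7 even at 1 ng/mL, so your half change probably leaves too much. Prepare new cells, pellet them, and wash two or three times in plenty of plain RPMI. Mature for 48 hours in RPMI with 10% serum and only GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). Then rank donors by CCL19 migration minus their own medium-only background. The evidence is narrow, so keep matched IL-4 wells to see whether the ranking shifts.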